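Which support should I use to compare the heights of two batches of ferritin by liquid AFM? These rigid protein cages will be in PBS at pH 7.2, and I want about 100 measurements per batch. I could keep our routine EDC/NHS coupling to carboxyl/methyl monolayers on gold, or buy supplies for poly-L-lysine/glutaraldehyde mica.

Best answer: Measuring something while it is bonded down raises the question of whether the bonding changes it. For that to matter much, the particle must give way under adhesion. Exosomes do, and on your type of gold they come out shorter and smaller than on the coated mica, probably because their membranes are pulled flat. Rupture or selective capture may contribute, which a volume correction cannot undo.

Ferritin, however, is a stiff shell with no membrane to spread. Rigid protein particles give similar heights on the two supports, so switching would gain you little. Keep the gold, couple both batches in your normal way, rinse, and compare their heights under PBS.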